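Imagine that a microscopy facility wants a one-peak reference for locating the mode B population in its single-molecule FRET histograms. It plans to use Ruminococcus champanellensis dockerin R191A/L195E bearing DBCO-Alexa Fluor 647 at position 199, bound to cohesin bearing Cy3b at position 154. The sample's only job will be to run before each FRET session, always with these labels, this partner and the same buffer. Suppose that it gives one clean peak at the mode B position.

**1. When would a single peak from this mutant lead someone astray?**

It would do so if it were taken to describe the protein without dye. The acceptor label disfavors mode A in R191A/L195E, and most complexes still take that orientation in dye-free pulling. Anyone wanting an unlabeled knockout would have to compare labeled and unlabeled mutant using one readout that is independent of fluorescence.

**2. Which detail decides whether that concern applies to the facility?**

The intended use decides it. The molecules being characterized are the very ones that will serve as the reference, with their dyes, partner and buffer unchanged. Whatever the label contributes to the single peak, it will contribute in every session. The labeled population is therefore the relevant one, and FRET reports it directly.

**3. What should the staff do?**

They have no need for pulling experiments. They should fit the peak as usual, record its position and width along with the labeling sites and buffer, and put the sample into service as their labeled mode B reference.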